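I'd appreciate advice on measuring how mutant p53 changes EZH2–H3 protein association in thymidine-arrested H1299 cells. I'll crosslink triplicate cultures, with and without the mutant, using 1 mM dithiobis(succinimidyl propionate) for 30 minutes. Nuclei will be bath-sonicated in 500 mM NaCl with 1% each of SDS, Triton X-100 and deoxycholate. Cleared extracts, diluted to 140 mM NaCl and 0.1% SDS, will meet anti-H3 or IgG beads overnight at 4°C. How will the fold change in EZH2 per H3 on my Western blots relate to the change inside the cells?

I first need to work out what can hold EZH2 and H3 together all the way to the beads. DSP enters cells and joins amines within about 12 Å, so it records close protein neighbours before lysis. Its disulfide will survive provided that the extraction and binding buffers contain no reducing agent.

Could leftover DNA bridge the two proteins? Both bind DNA, and sonication only shortens it, so that would concern me in a native extract. Here, though, 1% SDS with deoxycholate and 500 mM salt should disrupt nucleosomes and strip PRC2 from DNA, and DSP makes essentially no protein–DNA links. Bridging would require the treated proteins to reload onto the same fragments after roughly tenfold dilution, in amounts rivalling the crosslinked material. Histones might rebind somewhat, but I doubt that much unfolded EZH2 would follow and survive washing. I'd expect a minor contribution.

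I also wonder about capturing only a small fraction of the contacts, especially as DSP modifies lysines that an H3 antibody might recognize. That lowers the yield, but a similar loss in both cultures cancels in the fold change. The mutant would have to alter capture efficiency substantially, and with matched crosslinking, a shared arrest and an antibody insensitive to H3 tail modifications, I see little reason to expect that.

So I expect your fold change to follow the cellular change in direction and approximately in size. I'd crosslink in amine-free buffer, quench, reduce the eluates to release EZH2, subtract the IgG background and divide by recovered H3, keeping both bands in their linear ranges. A doubling on the blot would then mean roughly twice as much EZH2 closely associated with each unit of H3, although it wouldn't give absolute occupancy or prove direct contact.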